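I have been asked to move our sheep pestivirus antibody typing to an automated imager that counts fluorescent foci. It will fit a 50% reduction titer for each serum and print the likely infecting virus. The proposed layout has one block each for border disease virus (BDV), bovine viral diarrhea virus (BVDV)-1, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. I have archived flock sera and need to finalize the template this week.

I must give genotype 2 CSFV its own blocks in the first run, preferably Diepholz and Catalonia01. Sheep exposed to the CSFV-related ovine pestivirus can neutralize these strongly while their titer against genotype 1 Alfort/187 falls below BDV. More precise counting cannot make up for a missing strain, and the software would confidently print BDV. An automatic retest triggered by high Alfort/187 titers would probably never fire.

I will also make room for a second, local BDV and the ovine virus if obtainable, even if that takes another plate. Any serum still neutralizing at the last dilution gets diluted further.

The script should use the maximum within each species, since averaging genotypes would dilute the signal. It will calculate leading titer divided by runner-up, mark ratios below four as indeterminate, and check agreement among flockmates. Separately, genotype 2 at fourfold or more over both BDV and BVDV will trigger a referral to the veterinary authority to exclude CSFV, even when the ovine virus ties with it.

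Support for this rule is thin, and I cannot assume the cutoff transfers to focus counts. I will check it with sera from sequence-confirmed infections, including BDV and BVDV.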